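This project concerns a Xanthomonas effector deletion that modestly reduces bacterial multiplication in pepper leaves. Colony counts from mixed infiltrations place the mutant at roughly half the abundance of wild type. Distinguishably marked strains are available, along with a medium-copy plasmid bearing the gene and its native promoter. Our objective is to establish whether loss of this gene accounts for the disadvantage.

**Endpoint.** A preliminary wild-type growth curve will define three harvests: rapid growth, plateau onset and late symptomatic plateau. The third will be primary, and plant numbers will allow for it. Stopping at the first sign of the defect could miss plasmid rescue that emerges much later. That concern rests on sparse evidence from Pseudomonas in bean, so two weeks is only a provisional duration for pepper.

**Measurements.** Mutant and complemented mutant will each be mixed equally with wild type. Every harvest will include both competitions, in triplicate, across three experiments. The response will be log CI, where CI is the test/wild-type ratio in leaves divided by that in the inoculum.

**Interpretation.** Rescue will be assessed only on days when the mutant remains attenuated. A complemented CI not significantly above the mutant's will mean no detectable rescue. A significantly higher CI will indicate partial rescue if below 1, and be consistent with full rescue if indistinguishable from 1. All estimates will carry confidence intervals.

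**Controls.** Plasmid retention counts and an empty-vector competition will check the reliability of late samples.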